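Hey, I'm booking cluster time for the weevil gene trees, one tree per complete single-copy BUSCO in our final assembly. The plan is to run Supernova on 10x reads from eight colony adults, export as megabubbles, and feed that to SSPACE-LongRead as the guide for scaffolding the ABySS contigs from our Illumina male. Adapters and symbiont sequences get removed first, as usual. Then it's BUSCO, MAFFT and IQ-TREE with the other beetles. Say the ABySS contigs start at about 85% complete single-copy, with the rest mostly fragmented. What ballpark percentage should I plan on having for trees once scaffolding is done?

Scaffolding normally joins fragmented genes while leaving complete ones alone, which would suggest a rise from 85% to around 90%. Adapters and symbionts are being removed, and occasional misjoins should cost only a few genes. That forecast, however, assumes that each ABySS contig appears once in the output, so the structure of the guide matters.

Megabubbles output writes the alternative arms of phased regions as separate records. Supernova also expects one diploid individual, whereas eight adults supply up to sixteen haplotypes. Colony inbreeding may reduce their differences, but nothing stated establishes that they are nearly identical. The guide could therefore represent much of the genome two or more times.

Would that redundancy reach an assembly built from one male? With a scaffolder that uses each contig only once, it largely would not. SSPACE-LongRead, though, can treat a contig linked into several contexts as a repeat and place it more than once. Alternative haplotypes could look like separate contexts, causing the same male contigs to be copied into parallel scaffolds. Total BUSCO completeness would look excellent while genes moved from single-copy to duplicated and dropped out of the tree set. If roughly three quarters of complete genes were affected, only a little over 20% of BUSCOs would remain usable.

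For the pipeline as written, the planning figure is about 20% complete single-copy. A substantial fall seems likely, although its size is quite uncertain and depends on how redundant the guide is. The better course is to export the guide as pseudohap and check its BUSCO duplication before scaffolding, since pooling can leave redundancy even then. Booking for 85 to 90% is reasonable only once the guide is effectively haploid.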